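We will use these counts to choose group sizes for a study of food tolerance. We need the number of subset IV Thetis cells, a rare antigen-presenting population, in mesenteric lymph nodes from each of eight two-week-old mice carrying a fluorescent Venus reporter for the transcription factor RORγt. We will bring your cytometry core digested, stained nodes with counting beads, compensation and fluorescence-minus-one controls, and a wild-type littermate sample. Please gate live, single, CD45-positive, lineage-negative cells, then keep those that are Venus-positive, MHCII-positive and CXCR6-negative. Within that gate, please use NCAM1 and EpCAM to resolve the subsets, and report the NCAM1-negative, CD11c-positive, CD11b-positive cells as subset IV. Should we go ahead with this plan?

Subset IV is rare enough that a small leak from a common population could distort its count, so we should consider what else could reach the final gate. Group 3 innate lymphoid cells express RORγt, can carry MHCII, and will not all stain brightly for CXCR6. Some may therefore enter the parent gate. To be counted as subset IV, however, they would also need both CD11c and CD11b, which they largely lack. They could shift the subset percentages, but should barely affect a bead-based count of the double-positive cells.

Conventional dendritic cells and macrophages deserve more thought, because many are positive for MHCII, CD11c and CD11b while lacking CXCR6 and NCAM1. Their exclusion rests heavily on Venus. If they outnumbered our target a hundredfold, just one percent crossing that boundary would double the count. But the wild-type littermate has the same autofluorescence and antibody spillover without any Venus, so passing it through the same gates shows this background exactly where it matters. Doublets joining a dendritic cell to a Venus-positive lymphocyte would escape that control, though most would fail the singlet, lineage or CXCR6 gates.

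We could also lose real cells, since CD11b staining does not divide neighbouring Thetis subsets perfectly. The fluorescence-minus-one control gives us a consistent boundary, and misplacing a modest share in every mouse would alter the mean somewhat while leaving the relative variation, which drives group size, much the same. Consistent losses during digestion behave similarly.

That leaves counting noise. A hundred recorded cells would carry about ten percent sampling error. Against biological variation of, say, thirty percent, the combined spread would be only about thirty-two percent. The eventual study will face that noise too, so it belongs in our estimate, and two weeks is around the age when these cells are most abundant.

We can be fairly confident that these markers and controls will give counts good enough for choosing group sizes. We should go ahead as planned.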